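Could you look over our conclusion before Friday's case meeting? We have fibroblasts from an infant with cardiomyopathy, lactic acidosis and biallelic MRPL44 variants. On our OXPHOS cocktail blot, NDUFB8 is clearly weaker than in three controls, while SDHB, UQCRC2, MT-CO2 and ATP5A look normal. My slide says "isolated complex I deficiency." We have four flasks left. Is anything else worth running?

Use those flasks for respiratory chain enzyme assays and a COX4 blot, keeping one growing, and change the slide to "NDUFB8 reduced, complex IV undetermined."

Your only evidence on complex IV is MT-CO2. Despite being mtDNA-encoded, it can stay at control levels in severe mitoribosomal disease while nuclear-encoded COX4 and enzyme activity fall. This infant could have a combined deficiency.

Probe COX4 on its own membrane, since it migrates close to NDUFB8, and normalize to total protein. If complex IV activity is below your laboratory's reference range, call it deficient regardless of MT-CO2. If either marker is reproducibly below the control range, report reduced abundance. Describe the complex as spared in these fibroblasts only if activity and several subunits are normal, and remember that the heart may be worse affected.

Nobody knows how often MT-CO2 misleads, and COX4 is not guaranteed to catch every case, so you need the enzyme result. On Friday, make clear that the normal band does not weaken the case for MRPL44.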